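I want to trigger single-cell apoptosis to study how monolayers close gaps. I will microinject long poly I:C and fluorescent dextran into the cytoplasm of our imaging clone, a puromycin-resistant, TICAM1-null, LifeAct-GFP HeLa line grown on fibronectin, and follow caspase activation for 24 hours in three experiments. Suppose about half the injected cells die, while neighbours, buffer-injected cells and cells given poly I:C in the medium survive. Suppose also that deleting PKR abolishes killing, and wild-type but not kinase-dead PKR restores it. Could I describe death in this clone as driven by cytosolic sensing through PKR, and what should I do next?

Yes, those results would support that description for this clone. Poly I:C experiments are often ambiguous because adding it to medium or delivering it with lipid exposes endosomal TLR3 as well. You place it directly in the cytoplasm, and your cells lack TICAM1, the adaptor TLR3 needs. Leakage from the pipette is therefore an unlikely route to death, consistent with the survival of neighbours and cells exposed through the medium.

Injection injury is covered by the buffer control. An unrelated defect in the PKR knockout would not explain rescue by wild-type protein, and failure of the kinase-dead version, assuming comparable expression, ties killing to catalytic activity. Long double-stranded RNA binds and activates PKR directly, which does not require TICAM1, so the clone's background leaves the proposed mechanism intact. MDA5 or RNase L could contribute, but they would evidently be insufficient to kill without PKR under these conditions. Your wording holds as long as it does not claim PKR is the only sensor engaged. Puromycin resistance and LifeAct-GFP are shared by the controls and offer no convincing alternative explanation.

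Death in only half the cells could reflect variation in delivered dose or susceptibility. That reduces throughput, but is unlikely to mislead you, since dextran identifies the injected cell and the caspase signal identifies the events worth following. Surviving neighbours are exactly what the closure experiment needs.

If the results come out as you suppose, describe them as apoptosis triggered by cytosolic poly I:C and dependent on PKR kinase activity in this clone, and proceed to the gap-closure imaging. Inject well-separated cells in confluent monolayers and follow gap area and neighbouring actin from the onset of caspase activation.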